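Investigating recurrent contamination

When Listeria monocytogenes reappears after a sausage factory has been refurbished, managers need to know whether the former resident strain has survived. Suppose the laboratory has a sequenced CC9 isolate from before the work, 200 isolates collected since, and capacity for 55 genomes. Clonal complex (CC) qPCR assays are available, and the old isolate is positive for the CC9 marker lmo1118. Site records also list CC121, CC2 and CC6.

It is tempting to sequence only CC9 positives. However, lmo1118 can be missing from some members of a single clone, so survivors may test negative even though the old isolate amplifies. Exclusion requires positive evidence of a different CC.

Establish cycle threshold cutoffs locally, with known positives and negatives at similar DNA concentrations. Each belongs just above the early true-positive cluster, because a looser published value may admit wrong-CC signals and eliminate a survivor. Intermediate results remain unassigned.

Keep the CC9 positives, and test the others successively for the site's remaining CCs, beginning with the most prevalent. Verify the species of isolates that no assay claims and allocate sequencing to them. Use the balance for CC9 positives across locations and dates, and for a few excluded isolates. Determine survival from genome-wide distances, listing unsequenced candidates as unresolved.

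Marker loss varies between collections and should be measured. With P marker positives, U unassigned isolates, and a fraction f of sequenced unassigned isolates proving to be CC9, the estimated share missed is Uf/(P + Uf).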